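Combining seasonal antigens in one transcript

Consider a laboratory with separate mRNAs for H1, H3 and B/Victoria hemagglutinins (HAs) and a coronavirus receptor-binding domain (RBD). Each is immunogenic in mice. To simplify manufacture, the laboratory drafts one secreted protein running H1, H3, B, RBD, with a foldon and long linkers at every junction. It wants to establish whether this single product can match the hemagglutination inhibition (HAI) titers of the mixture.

B HA sits third in this draft, behind two other domains. That position puts its response at risk. Foldons promote trimerization and linkers provide flexibility, so it is natural to regard the antigens as independent modules. Nevertheless, an upstream domain can weaken HAI against B with both features present, and the loss sometimes extends to the neighboring HA. One untested explanation is that B HA folds properly only with a free, correctly processed N-terminus.

The first and most consequential step is to reorder the chain as signal peptide, B, H3, H1, RBD. Influenza A HAs remain immunogenic downstream, and additional antigens belong at the C-terminus. A second B HA, if required, should lead another chain, paired with an influenza A HA.

Next, build the junctions. Use complete HA ectodomains, separated by foldons with glycine-rich linkers on either side. Three foldons in one chain are acceptable. A 37-residue linker after each is a reasonable default, although its superiority over a short one is unproven. Neither linker length nor membrane anchoring deserves attention until the order is fixed.

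Then verify that cells secrete the intact protein, and immunize mice with the fusion and the mixture in parallel. Assay HAI against every strain, since effects can reach beyond an altered junction, and measure RBD-binding antibody. For each strain, compute d = mean log2 fusion titer − mean log2 mixture titer. The geometric mean titer ratio is 2^d, and its confidence limits are obtained by raising 2 to the limits of d. Should the added antigen cost potency, supply it as a second, co-formulated mRNA.

This arrangement is a default drawn from limited mouse evidence on one B/Victoria strain. It predicts no particular fold change and is unverified for isolated HA heads, other scaffolds or humans. When an added antigen is unfamiliar, test it at both ends if possible.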